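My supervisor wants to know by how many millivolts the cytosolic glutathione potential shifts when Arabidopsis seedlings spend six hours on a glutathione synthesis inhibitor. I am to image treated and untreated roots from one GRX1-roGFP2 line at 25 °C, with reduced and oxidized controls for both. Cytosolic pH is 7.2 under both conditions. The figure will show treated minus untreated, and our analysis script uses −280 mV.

Does the −280 mV need replacing? It belongs to free roGFP2, and the purified GRX1 fusion titrates about 10 mV more negative. If that carries over to cells, which is unsettled, absolute potentials would come out too oxidizing. I would also have to consider it when comparing different constructs.

But I am subtracting two readings from one construct at one pH. Each is E = E°′ + 12.85 ln[OxD/(1 − OxD)] − 59.16 × (pH − 7), where OxD is the fraction oxidized and E°′ is the midpoint. Both the midpoint and the pH term drop out, leaving:

ΔE = 12.85 × {ln[OxD/(1 − OxD)] for treated roots − ln[OxD/(1 − OxD)] for untreated roots}.

I would get exactly the same shift with −280 or −290 mV, so titrating protein would add nothing to this figure. My effort belongs in good endpoints, measured with 10 mM DTT and 25 mM H₂O₂, and in seeing that the readings lie within about 10–90% oxidation. I will run the script as it stands and plot the difference.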